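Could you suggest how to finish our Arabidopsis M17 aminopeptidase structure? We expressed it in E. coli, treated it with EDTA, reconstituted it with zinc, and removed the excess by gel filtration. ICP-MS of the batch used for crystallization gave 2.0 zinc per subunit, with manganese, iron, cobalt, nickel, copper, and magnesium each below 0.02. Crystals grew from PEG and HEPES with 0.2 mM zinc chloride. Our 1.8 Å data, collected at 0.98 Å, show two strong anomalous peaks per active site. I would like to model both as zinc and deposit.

Go ahead with zinc at both sites. The added metal becomes a doubtful guide when a recombinant enzyme may have carried another one, such as manganese, from its host through chelation. Your elemental analysis shows that the very batch you crystallized held two zincs and essentially no competitor, and the drops supplied only more zinc. Your existing data are enough for ordinary refinement.

1. Complete the protein model first, paying attention to the side chains around the metals. Keep Friedel mates separate in the reflection file.

2. Calculate an anomalous difference map with the refined phases. Place a zinc ion on each of the two active-site peaks, and inspect every subunit individually.

3. Use zinc scattering factors appropriate to 0.98 Å, where f″ is about 2.5 electrons. Apply gentle Zn–O restraints of about 2.0–2.1 Å, allowing longer contacts where the density clearly calls for them.

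4. Refine coordinates and B-factors, starting at full occupancy. Add the bridging water or hydroxide and any other ligands only where the map supports them.

5. Compare each ion's B-factor with those of its coordinating atoms. If one is markedly higher, or sits in negative difference density, refine that site's occupancy separately. A site can lose some metal during crystal handling or cryoprotection.

6. Confirm that the residual density is flat and the coordination geometry is sensible, then run the standard validation and deposit the model with its structure factors.

In the methods, give the ICP-MS values, the crystallization conditions, and the collection wavelength as the basis for the assignment. Tabulate the distances, occupancies, and B-factors for both sites. Describe the structure as the zinc-reconstituted enzyme, because the metal it uses in the plant is a separate question.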